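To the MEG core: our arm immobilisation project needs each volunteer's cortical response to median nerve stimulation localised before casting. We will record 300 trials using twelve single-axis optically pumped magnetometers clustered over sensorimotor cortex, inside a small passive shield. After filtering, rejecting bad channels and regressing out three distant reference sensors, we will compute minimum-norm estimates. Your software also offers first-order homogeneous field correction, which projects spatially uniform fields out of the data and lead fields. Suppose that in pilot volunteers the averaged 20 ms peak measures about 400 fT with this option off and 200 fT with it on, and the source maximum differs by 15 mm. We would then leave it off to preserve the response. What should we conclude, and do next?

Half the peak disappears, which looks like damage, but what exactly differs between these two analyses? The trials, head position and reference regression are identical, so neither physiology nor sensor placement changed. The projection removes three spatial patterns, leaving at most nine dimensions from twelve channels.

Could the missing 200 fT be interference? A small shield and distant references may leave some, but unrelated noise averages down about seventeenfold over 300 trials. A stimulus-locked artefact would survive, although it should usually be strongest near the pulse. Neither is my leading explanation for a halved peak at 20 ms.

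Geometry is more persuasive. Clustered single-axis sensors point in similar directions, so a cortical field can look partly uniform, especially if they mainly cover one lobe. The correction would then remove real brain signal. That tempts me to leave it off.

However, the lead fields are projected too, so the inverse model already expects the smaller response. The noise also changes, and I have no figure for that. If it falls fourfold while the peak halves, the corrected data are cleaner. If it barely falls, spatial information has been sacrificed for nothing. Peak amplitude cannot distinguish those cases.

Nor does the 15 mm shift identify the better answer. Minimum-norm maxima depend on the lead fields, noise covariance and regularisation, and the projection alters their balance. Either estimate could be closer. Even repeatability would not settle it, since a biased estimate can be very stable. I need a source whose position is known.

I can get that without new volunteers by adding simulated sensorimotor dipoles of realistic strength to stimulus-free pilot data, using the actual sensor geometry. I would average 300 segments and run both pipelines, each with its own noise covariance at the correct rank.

Before building that, though, I can estimate the missing noise figure. How much interference would make the correction worthwhile? Sensor noise of about 15 fT per root hertz over 150 Hz is roughly 180 fT per trial. Keeping nine of twelve dimensions leaves about 160 fT. With the peak halved, correction breaks even when uncorrected noise is about 320 fT, which takes only some 260 fT of uniform interference.

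That is a low bar. Fields vary with position inside a small passive shield, and distant references share neither the scalp sensors' location nor their movement, so a picotesla could plausibly survive regression. Across a tight cluster, much of it would look uniform. I therefore expect the correction to remove proportionally more noise than signal, although it could lose if the shield is unusually quiet. The pilot baselines can show this directly, so the simulation can wait.

My decision is to keep the correction on provisionally and reanalyse the same trials both ways, each with its own noise covariance at the correct rank. I would compare the 20 ms peak divided by the baseline standard deviation, at sensors and source, and see which maximum lies nearer the hand area of the central sulcus. If the corrected ratio is better and its location plausible, correction stays on for everyone.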